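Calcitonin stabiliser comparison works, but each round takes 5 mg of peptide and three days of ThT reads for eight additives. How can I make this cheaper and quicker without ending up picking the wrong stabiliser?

I would shrink the volume first, then speed things up modestly, and confirm only the best two or three additives in your existing assay. Keep the peptide concentration, pH and buffer as they are, because changing those can reorder the ranking.

Move to a black, clear-bottom, non-binding 384-well plate with 25 to 30 µL per well and about 20 µM ThT. Eight additives plus an untreated control in quadruplicate need about 1.2 mL including excess, or 1.2 mg at 1 mg/mL. Use one fresh peptide stock, scatter the replicates, seal well and fill the outer wells with water. Include protein-free additive blanks, which cost no peptide.

For speed, try shaking between reads every ten minutes, at 37 °C if you currently run cooler, aiming for the control to aggregate within six to eight hours. Rank by lag or half-time and stop at about 24 hours, advancing anything still flat. Bear in mind that shaking favours surfactants, which protect interfaces, so it suits a shipping question better than a storage one. Seeding with 1 to 2% sonicated fibrils is the alternative if lags are scattered, but it bypasses primary nucleation and can miss additives that act there, so keep unseeded wells too.

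Before switching, run the new format once on the eight additives you have already ranked. If the same ones come top and bottom, adopt it and carry a good and a poor one as references on every plate. If they shuffle, keep the small volume and return to your original stress, which still saves peptide.

The likeliest false winner is an additive that suppresses ThT fluorescence or diverts peptide into non-fibrillar aggregates. Spike each into preformed fibrils to see whether the signal drops, and spin the finished samples and measure soluble calcitonin by reversed-phase HPLC. That uses only leftovers and also reveals chemical degradation. Take close calls forward together, and make the final choice in the real container under realistic storage conditions.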